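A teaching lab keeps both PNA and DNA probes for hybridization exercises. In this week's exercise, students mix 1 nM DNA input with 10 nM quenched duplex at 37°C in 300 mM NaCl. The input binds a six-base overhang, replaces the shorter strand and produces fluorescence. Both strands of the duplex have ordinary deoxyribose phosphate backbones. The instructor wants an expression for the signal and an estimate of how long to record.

The usual estimate takes k ≈ 10⁶ M⁻¹s⁻¹ at six toehold bases, which fails when DNA is displaced from PNA, where even ten bases barely approach 10⁵. This duplex is entirely DNA, so the usual estimate stands.

With duplex concentration R nearly constant, input I disappears as dI/dt = −kRI. Each input consumed activates one fluorophore, so F(t) = F₀ + A[1 − exp(−kRt)]. Setting the exponential to 0.1 gives t90 = 2.3/(kR), about four minutes at 10 nM. Keep the overhang, record for fifteen minutes and fit k.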